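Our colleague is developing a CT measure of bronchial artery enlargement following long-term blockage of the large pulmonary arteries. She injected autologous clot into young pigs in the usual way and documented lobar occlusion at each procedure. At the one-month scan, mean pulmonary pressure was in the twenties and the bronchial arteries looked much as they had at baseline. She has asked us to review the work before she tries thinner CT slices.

Check the pulmonary arteries first, because the clot has probably dissolved. For durable proximal blockage, switch to 15 cm strands of size 0 silk, with no added clot, beads or drugs. Short pieces should not be assumed equivalent. Inject 15–30 per session, each in its own saline flush, under hemodynamic monitoring. Work on one lung weekly, going left, right, left, and leave the right cranial lobe perfused. Mean pressure should approach 50 mmHg four weeks afterward. Experience is limited, so confirm persistent occlusion in a pilot before refining the scans.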